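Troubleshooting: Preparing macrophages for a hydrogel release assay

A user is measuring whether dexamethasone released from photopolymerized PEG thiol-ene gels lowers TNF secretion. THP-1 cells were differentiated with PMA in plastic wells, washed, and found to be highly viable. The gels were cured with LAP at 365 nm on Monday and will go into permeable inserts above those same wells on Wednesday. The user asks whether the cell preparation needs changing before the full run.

Differentiating on plastic is the standard preparation, and its weakness appears when the macrophages are then detached and photopolymerized into a gel. They can die under conditions that monocytes tolerate, possibly from radicals, lifting injury, or unsuitable adhesion ligands. For that design, encapsulate monocytes and then give 200 nM PMA for 72 hours. Findings differ among labs, so anyone embedding cells should verify survival with live/dead staining.

Here, the gels are cured two days beforehand and sit in inserts. The macrophages stay attached to their original wells and never experience polymerization. Keep the existing preparation and proceed.

1. Give the washed cells fresh PMA-free medium.
2. Assign wells to drug-loaded gels, blank gels, free dexamethasone, and empty inserts.
3. Apply your usual stimulus, retaining unstimulated wells for a baseline.
4. Collect all supernatants at the same time, measure TNF, and divide by each well's viable cell count.

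Lower TNF per viable cell with loaded gels than with blank gels supports release of active drug.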